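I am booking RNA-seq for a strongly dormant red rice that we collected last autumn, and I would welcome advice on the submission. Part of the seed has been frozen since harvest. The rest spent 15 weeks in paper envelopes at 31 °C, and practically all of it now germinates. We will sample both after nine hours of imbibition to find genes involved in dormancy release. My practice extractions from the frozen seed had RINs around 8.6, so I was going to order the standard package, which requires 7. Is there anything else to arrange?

Ask the facility now to accept RINs around 6, using a single library protocol that tolerates them for both groups. Your practice value applies only to dormant seed. Subtracting about two units for warm afterripening predicts roughly 6.6, so the standard package could reject every afterripened replicate. Neither complete germination nor nine hours of imbibition rules this out. The estimate is rough, so test both lots in one extraction session. If only the afterripened seed is consistently lower, keep those samples and attribute the gap to treatment. Avoid simply adjusting expression for RIN, which could remove dormancy differences with it.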